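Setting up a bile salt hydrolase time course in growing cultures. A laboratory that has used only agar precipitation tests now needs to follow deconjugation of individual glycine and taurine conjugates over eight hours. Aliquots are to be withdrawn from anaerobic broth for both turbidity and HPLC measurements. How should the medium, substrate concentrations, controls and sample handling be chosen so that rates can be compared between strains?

Use prereduced MRS with 0.05% cysteine and 100 mM MES at pH 6.5, since acidification alters activity and precipitates bile acids. Start with 1 mM of each conjugate separately, dropping to 0.5 mM if growth suffers. At about 2 mM, glycodeoxycholate can gradually solidify GAM broth, preventing sampling. MRS may differ, so first check that tubes stay pipettable for eight hours, with and without cells. Include uninoculated substrate, bile-free cultures, and known positive and negative strains.

Inoculate three independent cultures at OD600 0.05 and sample at 0, 0.5, 1 and 2 hours, then hourly. Mix first, record turbidity and pH, and quench whole culture in three volumes of cold methanol with internal standard before centrifuging, to recover precipitated products.

Compare early substrate loss divided by the area under the growth curve, sampling sooner for fast strains. Free bile acids absorb UV poorly, so use charged aerosol, light scattering or MS detection to confirm mass balance.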